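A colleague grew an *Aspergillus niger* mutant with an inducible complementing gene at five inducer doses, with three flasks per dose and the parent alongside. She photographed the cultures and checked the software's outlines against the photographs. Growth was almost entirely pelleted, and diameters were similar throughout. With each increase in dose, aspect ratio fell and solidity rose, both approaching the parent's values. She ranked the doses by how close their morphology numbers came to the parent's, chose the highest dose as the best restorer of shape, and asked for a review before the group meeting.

Most people would start by ranking on morphology number, and for these cultures that is a sound choice.

The score gets into trouble when its components oppose each other. For roughly elliptical pellets, it is close to solidity divided by aspect ratio, all raised to the power 1.5. If normal hyphae reappear in patches on a smooth, stunted pellet, the ragged edge lowers solidity and can cancel the gain from becoming rounder. Doses then have to be ranked on the separate measurements. In her series, however, solidity rose at every step while aspect ratio fell. Both changes raise the score and both lead toward the parent, so there is no cancellation.

She can write up the analysis in the usual way.

1. Keep the checked outlines, with the same area cutoff defining a pellet in every flask.
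2. Calculate MN = 2√A × S / (√π × D × AR) for each pellet. A is its area, D its maximum diameter, AR its aspect ratio and S its solidity, meaning area divided by convex hull area.
3. Average the scores within each flask. Pellets from one flask share their growth conditions, so she has three replicates per dose.
4. Plot those flask means against dose, together with the parent's.
5. Subtract the mutant mean from the parent mean at each matching dose, and estimate an interval from the variation among flasks.
6. Order the doses from smallest to largest absolute gap, reporting neighbours as tied where the data cannot separate them.

The score ignores pellet size and dispersed growth, but neither differed appreciably here, and her question concerns shape. Her ranking stands. The highest dose is the right choice, with the intervals showing how firmly it can be preferred to the one below.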